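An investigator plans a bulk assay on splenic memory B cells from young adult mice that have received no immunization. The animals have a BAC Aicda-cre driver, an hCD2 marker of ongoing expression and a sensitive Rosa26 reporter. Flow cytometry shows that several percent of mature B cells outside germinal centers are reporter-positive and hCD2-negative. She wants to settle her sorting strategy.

**Question 1. Why is a mature, labeled, hCD2-negative cell not necessarily a memory cell?**

Weak Aicda expression during development can activate the reporter while hCD2 remains undetectable. The mark is permanent, so it persists in naive descendants, which may outnumber true memory cells. Removing CD93⁺ cells eliminates only those that are still immature.

**Question 2. How can she tell how much this matters in her animals?**

For each mouse, she records b, the labeled proportion of transitional T2 cells, and f, the labeled proportion of mature non-germinal-center cells. Development explains roughly b/f of the mature label, provided that labeling is constant and survival is equal. If b were three quarters of f, about three quarters would be background. Cre-negative controls cannot supply this information. Findings are inconsistent across laboratories, so she needs her own estimate for every driver, reporter and age.

**Question 3. What should she collect, and how should she verify it?**

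She selects live single CD19⁺B220⁺CD138⁻ cells, dumping CD3 because some T cells carry the label. She narrows these to CD93⁻CD43⁻, then CD38⁺GL7⁻, then reporter⁺hCD2⁻ cells.

The decisive step is to require another sign of memory inside that gate. She collects IgM⁻IgD⁻ cells, ideally IgG⁺ or IgA⁺, as switched memory. If she needs unswitched memory, she excludes marginal zone cells and separately collects IgM⁺ cells bearing CD73, CD80 or PD-L2, noting that memory without these markers is lost. Low yield calls for pooling mice, or for immunizing and using an antigen probe at least four weeks later. Relaxing the gate would readmit naive cells.

Finally, she compares JH4 intron sequences with those from unlabeled naive and germinal center cells. She scores the proportion mutated, since a few heavily mutated sequences can inflate a mean, and interprets it as enrichment rather than purity.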